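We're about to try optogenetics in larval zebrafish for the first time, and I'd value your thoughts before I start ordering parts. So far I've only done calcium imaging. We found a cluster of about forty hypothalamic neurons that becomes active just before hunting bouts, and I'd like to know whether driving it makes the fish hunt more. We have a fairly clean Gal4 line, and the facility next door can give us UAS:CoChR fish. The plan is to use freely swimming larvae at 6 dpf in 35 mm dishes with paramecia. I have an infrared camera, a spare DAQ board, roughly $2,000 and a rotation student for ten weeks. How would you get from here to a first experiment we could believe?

I'd use whole-dish blue illumination and ask whether hunting starts more often during light in CoChR larvae than in opsin-negative siblings. Larvae see blue light, so that comparison is essential.

1. Weeks 1 to 2: Cross the fish and check expression, including outside your cluster. Buy a 470 nm LED, dimmable driver, optics, 850 nm backlight and infrared-pass filter for about $1,200. Borrow a power meter.
2. Weeks 3 to 4: Film single larvae in shallow water at around 100 frames per second, synchronized through the DAQ. Score hunting by eye convergence, using a smaller well if you can't resolve it. Keep dim white light on so they can see prey.
3. Weeks 5 to 6: Pilot roughly 0.02, 0.1 and 0.5 mW/mm², with siblings at each, ramping the onset to limit startle. The brightest may not work best, since stronger drive or the light itself could disrupt hunting. Start with 30 paramecia, adjusting so hunting has room to rise.
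4. Weeks 7 to 10: Fix the settings and give ten 5 s stimuli interleaved with ten shams, a minute apart. Test about 25 fresh larvae per genotype across three clutches, scoring blind with fish as the unit.

Measure swimming too, to distinguish hunting from general arousal. If nothing changes at any intensity, confirm activation with pERK staining. If it works, ablate the cluster and check that the effect disappears, since the light reaches every Gal4-positive cell.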